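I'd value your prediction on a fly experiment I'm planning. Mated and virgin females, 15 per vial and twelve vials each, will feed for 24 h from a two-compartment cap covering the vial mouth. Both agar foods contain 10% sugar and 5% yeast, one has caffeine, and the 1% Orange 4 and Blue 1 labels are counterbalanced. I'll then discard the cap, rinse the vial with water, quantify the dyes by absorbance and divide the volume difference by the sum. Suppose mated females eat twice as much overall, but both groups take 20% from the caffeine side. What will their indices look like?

Dividing by the sum removes overall appetite from your index. If virgins take one unit of caffeine food and four of plain, and mated females take two and eight, the ratios are −3/5 and −6/10. What needs checking is whether the dye you recover preserves those proportions.

You will miss the excreta deposited on the discarded cap, along with dye still inside the flies. These losses could differ between groups, since mated females spend time on the food laying eggs and mating changes gut transit. However, losing the same fraction of both dyes leaves the index untouched, even if that fraction differs between groups. To move it from −0.6 to −0.5, you would need to recover the caffeine label about a third more efficiently than the plain label. Meals mix in the crop and gut, and flies move around far faster than food passes through them, so such selective loss is unlikely. Counterbalancing also covers modest differences in the taste or handling of the dyes themselves.

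The other way appetite could enter is through the absorbance reading. The mated extracts will be roughly twice as concentrated, and Blue 1 absorbs strongly, so an over-range reading would understate the majority food when it is blue. It would take about a 25% under-read to shift those vials by 0.1, which will not happen if you keep samples within your linear standards, diluting where needed.

I expect both groups to give about the same index: −0.6 if you calculate caffeine minus plain, or +0.6 the other way round. The mated females' larger intake will appear in the summed dye volume, although not necessarily as an exact doubling, and it will not make them look more or less averse to caffeine.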